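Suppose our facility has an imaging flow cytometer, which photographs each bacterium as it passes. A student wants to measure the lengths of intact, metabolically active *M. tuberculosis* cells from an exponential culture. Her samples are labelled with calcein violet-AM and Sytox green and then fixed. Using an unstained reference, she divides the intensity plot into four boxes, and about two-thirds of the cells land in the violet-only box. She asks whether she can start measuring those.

Before she measures anything, ask where the other third went. You may want to tell me that the envelope kept the dye out, or that the fixative made the cells leak. Neither causes much loss. A young culture should give around 90–95% calcein-only, with Sytox-only at 5% or below.

The likelier culprit is her boxes. An intact cell bathed in Sytox is slightly greener than one that never met the dye, whether you view it with a camera or a photomultiplier. She may be discarding perfectly good cells.

Let us go through it from the bench. She makes fresh calcein stock with 25 µl DMSO per vial. Each 100 µl of dilute culture receives 0.5 µl, plus Sytox to 0.2 µM. After an hour in the dark at 37°C, she spins for two minutes at about 2,900 × g and resuspends in buffered 4% formaldehyde for half an hour. Nothing leaves containment without locally validated inactivation. She excites calcein at 405 nm and Sytox at 488 nm, choosing the channels nearest 450/50 and 530/40.

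Now comes the part that matters most. The unstained sample sets the calcein threshold and a double-negative gate holding over 95% of its cells. But the stained, untreated sample sets the live gate's Sytox edge. Draw right around that live cloud. Next, outline stained, heat-killed cells as dead, and call the remaining upper area double-positive. Use single stains to check spillover, and see whether blends with 0, 25, 50, 75 and 100% killed cells come back correctly. Do take that trouble, because our expected range comes from one strain in one laboratory, using conventional cytometry.

If she still gets two-thirds, look at the date on the flask. Cultures in their second week read about that low as cells become double-positive. Any later comparisons will need controls of matching age.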